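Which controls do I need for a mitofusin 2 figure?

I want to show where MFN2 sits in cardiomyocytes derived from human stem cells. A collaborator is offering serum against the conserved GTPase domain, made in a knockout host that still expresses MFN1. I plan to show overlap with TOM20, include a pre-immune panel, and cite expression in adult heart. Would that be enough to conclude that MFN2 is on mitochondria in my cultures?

Add MFN2-null cardiomyocytes, matched for background and maturity, and make your conclusion depend on their losing the stain.

Your present controls would look the same if the serum were detecting MFN1. Both mitofusins are mitochondrial, and a pre-immune bleed says nothing about antibodies that appear after immunization. Nor does the host's MFN1 guarantee protection. Mice lacking GGA3 make antiserum that binds GGA1 on denaturing blots, even though GGA1 is one of their own proteins. It isn't established whether this extends to mitofusins or fixed cells, so check as follows.

Start with abundance, because adult heart cannot stand in for your cultures. Blot them next to an MFN2-rich tissue and probe for both mitofusins. To compare amounts, load 25 µg of lysate and 2–8 ng of each purified standard, adjusted until the standards bracket your signals. With little MFN2, a convincing image could be almost entirely MFN1. If you can't detect MFN2, try cells with plenty of it.

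Next, assign the bands genetically in material that expresses both. MFN2's band must vanish when MFN2 is knocked out. A surviving band belongs to MFN1 if it weakens with one MFN1 copy removed and vanishes with both removed.

Then do the essential comparison, however clean the blot looks. Fix, stain and image wild-type and null cardiomyocytes identically. Persistent signal isn't MFN2. You can fall back on knockdown, though some protein will remain. Either way, blot to show that MFN1 hasn't changed, since its loss could also weaken the staining.

If cross-reaction gets in the way, try adsorption against purified MFN1, then redo the checks to see whether it helped. You can still use a cross-reactive serum for blots where the assigned bands resolve.

Until the staining disappears with MFN1 intact, write that the serum labels mitochondria, and name MFN1, if expressed, as a possible source.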